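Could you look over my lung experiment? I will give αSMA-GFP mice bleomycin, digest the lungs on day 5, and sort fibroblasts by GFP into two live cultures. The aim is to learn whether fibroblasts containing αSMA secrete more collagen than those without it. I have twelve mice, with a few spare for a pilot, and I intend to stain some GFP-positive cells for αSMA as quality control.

A reporter can give a mostly pure positive population while missing most cells that carry the protein. One αSMA-GFP line does this in mouse heart four days after infarction, missing about four in five αSMA-positive cells, although reporter and protein agree closely by day 10. For lung, treat agreement as unknown, and do not assume the heart's timetable applies.

Use your spare mice on day 5. Fix and permeabilise a sample of the whole digest, including GFP-negative cells, and co-stain for αSMA and a fibroblast marker. The marker matters because vascular mural cells also contain αSMA.

Among fibroblasts, count the cells with both GFP and αSMA. Divide by all GFP-positive fibroblasts for purity, and by all αSMA-positive fibroblasts for capture. Your planned control supplies only purity, so it could look excellent while your comparison culture holds most of the αSMA-positive cells.

Low capture or purity means trying a later day. Book the twelve mice for a day when both are high, and stain a portion of the GFP-negative fraction before labelling that culture αSMA-negative.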